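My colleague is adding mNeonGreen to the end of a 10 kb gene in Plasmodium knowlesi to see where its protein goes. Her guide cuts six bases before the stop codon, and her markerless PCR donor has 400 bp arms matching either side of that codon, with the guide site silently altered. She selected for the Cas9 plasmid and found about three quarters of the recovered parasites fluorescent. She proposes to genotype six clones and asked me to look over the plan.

Arm length deserves a second look when an edit forces the arms kilobases away from the break, as happens when a whole long gene is removed with one central guide. At around 5 kb on each side, going from 400 to 800 bp can raise the edited share severalfold. Her gene is long, but she is keeping it, and both arms begin within a few bases of the cut. In that position, 400 bp performs nearly as well as much longer homology, so rebuilding the donor would gain her very little.

She should clone as proposed. She counted after recovery, when fluorescence from unintegrated donor is no longer the concern it is early on. With an edited fraction of 0.75, the number needed for a 95% chance of at least one positive is ln(0.05)/ln(0.25), which rounds up to three. Six leaves her some spares. Each should be checked for both junctions and absence of the untagged allele, since wild-type parasites commonly linger in the bulk culture.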